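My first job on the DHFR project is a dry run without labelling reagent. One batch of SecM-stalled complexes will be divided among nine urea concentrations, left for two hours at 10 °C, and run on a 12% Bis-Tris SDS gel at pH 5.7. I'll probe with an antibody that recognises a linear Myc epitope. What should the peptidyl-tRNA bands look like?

I needn't fret about folding hiding the epitope, since it's linear and will be probed after SDS denaturation.

It's the same molecule in every lane, but with nine different pasts. I'm tempted to assume that a denaturing gel wipes those out, yet prior treatment can sometimes still show in migration. If I insist on a straight row, I may take a curved one for degradation and discard a good batch.

I should be ready for a dip, because peptidyl-tRNA can run faster after intermediate urea. No mechanism is established, and with evidence from just one protein system I can't predict the depth, the range or any recovery at the top end. The effect needs the tRNA, so it wouldn't demonstrate that DHFR had unfolded or been clipped. I'll add RNase A to a portion of each incubated sample, expecting those lanes to come out level at the free-chain position, and record each undigested band's height for assigning the labelled experiment.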